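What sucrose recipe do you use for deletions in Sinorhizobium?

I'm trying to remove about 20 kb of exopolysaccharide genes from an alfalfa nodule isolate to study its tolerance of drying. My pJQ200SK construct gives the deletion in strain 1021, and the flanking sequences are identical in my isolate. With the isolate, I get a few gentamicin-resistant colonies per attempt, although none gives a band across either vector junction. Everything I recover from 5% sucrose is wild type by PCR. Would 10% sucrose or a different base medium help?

Your trouble comes before the sucrose plate. Without junction bands, you have no evidence of a first crossover, and those colonies are probably background resistance. A suicide vector gets only a brief chance to integrate, and that can suffice in one strain yet fail in a close relative. No counterselection recipe recovers an event that never occurred.

Switch to a plasmid the cells can maintain, which should greatly extend that chance, and use two colors to tell gene replacement from mere plasmid carriage.

Begin by plating untransformed cells on your candidate antibiotics. Assuming spectinomycin works, assemble the insert in this order: a 1 kb upstream arm, FRT, spectinomycin resistance, sfGFP, another FRT in the same orientation, and a 1 kb downstream arm. Put it in a pVS1 vector free of T-DNA borders, with sacB, eforRed, and a different resistance gene outside the arms.

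Electroporate and select at 28°C for about three days, taking 100 µg/mL spectinomycin as a starting dose. Next, **grow around eight transformants overnight in separate tubes without any antibiotic**. This lets plasmid-free cells arise, whereas streaking straight to sucrose may yield few.

Plate the cultures on M9 containing spectinomycin, 10% sucrose, and any supplements your isolate needs, such as biotin. **Keep only colonies that are green and not red.** Red ones have survived with the backbone, and they may be common when recombination is rare. Restreak on the same agar, give the pigment time to appear, and confirm by PCR with primers that sit beyond each arm.

To unmark the mutant, introduce an unstable Flp plasmid. The green should disappear and the amplicon should shrink, leaving one FRT scar. Passage without antibiotics, replica-plate to find clones that have lost the Flp plasmid, and sequence the genome.

The evidence for this approach is thin and comes from Agrobacterium, so I can't promise a yield. Check early that your transformants maintain the vector, show both colors, and are sensitive to sucrose.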